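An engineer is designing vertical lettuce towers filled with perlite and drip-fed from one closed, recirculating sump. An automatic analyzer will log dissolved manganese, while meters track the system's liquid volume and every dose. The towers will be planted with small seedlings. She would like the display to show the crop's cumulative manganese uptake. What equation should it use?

Most people would program D = starting manganese + all doses − manganese still dissolved. But the analyzer sees only the liquid, so conservation of mass gives

D = P + G,

where P is the gain in the plants and G is manganese that has gone anywhere else. D is thus a ceiling on P.

In closed, aerated deep-water lettuce, G is about half the supply, making D roughly 2P. In nutrient-film lettuce, G can be near zero. Neither result tells us where perlite towers fall, so no fixed factor is justified. If they behave like deep water, the display would read double.

To find G, measure P for one crop. Dry several whole plants at 80 °C to constant mass, and weigh and analyze roots, stems, young leaves and mature leaves separately. Then

P = plant count × mean per-plant Σ(dry mass × concentration).

If P and D agree within about 10%, D serves for that crop, stage and setup. If P is lower, report P and call G unaccounted for. Until that harvest, label the display "maximum possible uptake."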